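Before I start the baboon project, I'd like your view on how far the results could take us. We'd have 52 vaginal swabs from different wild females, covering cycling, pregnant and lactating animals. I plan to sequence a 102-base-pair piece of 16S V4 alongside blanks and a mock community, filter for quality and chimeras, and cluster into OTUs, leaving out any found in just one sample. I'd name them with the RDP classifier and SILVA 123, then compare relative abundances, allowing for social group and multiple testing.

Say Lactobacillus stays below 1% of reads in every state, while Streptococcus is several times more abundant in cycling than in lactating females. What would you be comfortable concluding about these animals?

The first place you could lose Lactobacillus is between swab and amplicon, since its tough wall can resist lysis. But turning a dominant population into under 1% would take roughly a hundredfold bias. Standard V4 primers amplify it well, and recovery from your mock, ideally whole cells including Lactobacillus, would expose such a failure.

Next, dropping single-sample OTUs could remove a strain peculiar to one female. With such a short, conserved fragment, common lactobacilli should fall into shared OTUs, so this is unlikely to matter, and the discarded reads are easy to check.

Finally, names depend somewhat on the database, and 102 bases won't reliably resolve species. However, both genera are well represented and generally distinguishable in V4. Another database would have to reassign most of their reads to alter your result, which is unlikely, and the same classification applies across reproductive states.

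I'd be comfortable concluding that these baboons lack the Lactobacillus-dominated vaginal community common in women, in all three states sampled, and that Streptococcus makes up a several-fold larger share in cycling than in lactating females. That is a genus-level association with reproductive state. Claims about absolute numbers would need a measure of bacterial load, and hormonal causes or health effects would need further work.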